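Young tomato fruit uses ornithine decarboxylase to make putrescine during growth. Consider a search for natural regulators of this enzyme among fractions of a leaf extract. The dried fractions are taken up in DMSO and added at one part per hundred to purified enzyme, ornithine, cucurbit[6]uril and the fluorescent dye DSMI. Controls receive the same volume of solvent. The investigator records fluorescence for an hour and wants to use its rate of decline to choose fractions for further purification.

This measurement depends on putrescine having bound dye to displace. DMSO also occupies cucurbit[6]uril, and its abundance makes up for its weak binding. The fraction of signal remaining is approximately 1/(1 + DMSO%/0.056), or about a twentieth at 1%. Solvent controls are equally dim, so comparison with them cannot restore the measuring range.

The mixture being read should contain no more than about 0.005% DMSO. This figure rests on limited evidence and varies with reporter and buffer concentrations. Establish it locally by titrating DMSO against dye alone and against the complex, with and without saturating putrescine.

Fractions that dissolve in water can be followed continuously. For the others, incubate without reporter, transfer timed samples into the reporter and read promptly. The minimum dilution is the reaction's solvent percentage divided by the limit, here 1/0.005, or 200-fold. Product is diluted equally, so choose substrate, enzyme and incubation time using putrescine standards in matched substrate and solvent. Extra ornithine makes competitive inhibitors appear weaker.

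Finally, test every fraction without enzyme, because plant constituents may themselves bind the host.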